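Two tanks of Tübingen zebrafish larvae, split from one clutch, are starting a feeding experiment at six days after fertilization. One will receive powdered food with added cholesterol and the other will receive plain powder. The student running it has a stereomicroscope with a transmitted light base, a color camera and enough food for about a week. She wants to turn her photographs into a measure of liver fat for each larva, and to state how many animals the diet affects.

Start with the light reaching the camera. For a linear detector, a region's gray value is approximately G = k × I × T, where k describes the camera settings, I is the illumination and T is the tissue's transmission. Lipid droplets scatter light and lower T. Neighboring regions share k and I, so the ratio R = mean liver gray value / mean adjacent muscle gray value largely cancels both. A lower R means a more opaque liver.

The ratio cannot cancel a change in the liver itself, and liver transmission depends on time since feeding. Roughly a third of responders can look clear just after a meal. Most of those still look clear a day later, whereas nearly all are dark after two days. Fat may move into the liver from other tissues, although that is unproven. Since the observed count equals the responders minus those still hidden, the student should wait about 48 hours. Even 8% cholesterol cannot substitute for that wait.

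The procedure follows from this reasoning.

1. Feed 4% cholesterol by weight twice daily from day 6, preparing the control powder identically without the supplement.
2. Give the last meal at 12:00 on day 13, and transfer both groups to clean, food-free water at 14:00.
3. Withhold all food until 14:00 on day 15.
4. Anesthetize and photograph the larvae with unchanging illumination, exposure and white balance. Record a visual score and R for each.
5. Verify that the controls are clear, because prolonged starvation can produce steatosis independently of diet.
6. Confirm lipid in a subset with Oil Red O. Scattering alone identifies no particular lipid and does not show inflammation or fibrosis.

The fractions above are rough, and strains differ. She should keep some larvae in individual wells, image them at 0, 24 and 48 hours, and adopt the time that best separates the diets. Longer fasts have no established benefit. Her result is the frequency of fasting-associated steatosis at the stated interval.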